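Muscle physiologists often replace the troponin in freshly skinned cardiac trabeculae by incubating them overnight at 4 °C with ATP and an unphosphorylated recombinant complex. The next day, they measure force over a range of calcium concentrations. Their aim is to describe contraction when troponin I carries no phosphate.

**Does replacement deliver that state?**

It may leave around 0.9 mol Pi/mol. Some native protein stays, and retained kinases probably phosphorylate the newcomer despite the cold and without added cAMP.

**What should be done?**

After exchange, wash out ATP and EGTA. Apply 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for one hour at room temperature, wash into relaxing solution and measure immediately. Treating before exchange would allow rephosphorylation.

**How is success confirmed?**

Evidence is limited, so check your own tissue by Phos-tag blotting, aiming below 0.1 mol Pi/mol.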